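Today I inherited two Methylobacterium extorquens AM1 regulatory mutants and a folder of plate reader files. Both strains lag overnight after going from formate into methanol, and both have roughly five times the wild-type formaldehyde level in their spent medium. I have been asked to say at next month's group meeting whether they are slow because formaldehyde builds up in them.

Formaldehyde in the medium rises whether cells are overfull or merely bad at retaining it. My two mutants could therefore look alike outside while one is dying and the other is perfectly viable. I need to break both open.

Stalled cultures will give me little material, so I'll start at OD600 0.2, with wild type alongside and identical lanthanide levels. Sampling every two hours should catch an early internal peak, including wild type's own. Each time, I'll record density, plate for survivors and spin down 5 mL. I must remove every drop, or I'll count medium as cell contents. Then I'll bead-beat in a little measured Tris-saline and run Purpald on the cleared lysate. The amount in the whole lysate, divided by cell number times mean cell volume, gives my concentration.

If it climbs above wild type while colonies dwindle, I'll favor toxicity. If both stay normal, I'll check the saved medium for high formate, which would fit carbon loss. Either result is only a correlation, and I'll present it that way.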